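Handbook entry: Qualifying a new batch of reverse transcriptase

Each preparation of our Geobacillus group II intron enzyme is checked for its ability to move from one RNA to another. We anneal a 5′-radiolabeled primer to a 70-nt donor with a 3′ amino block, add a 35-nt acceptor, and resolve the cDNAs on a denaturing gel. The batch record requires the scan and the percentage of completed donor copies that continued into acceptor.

A 105-nt band can lack acceptor. The enzyme can enter another donor internally or at its blocked end, and free primer can apparently initiate at template ends.

1. Run no-acceptor and primer-plus-acceptor controls to expose these routes, inspecting both 105 and 140 nt. Check for unannealed primer on a native gel.
2. Measure completed, unswitched cDNA (U), including non-templated additions, because those molecules also finished copying.
3. Measure each longer region's intensity (I). Skip length correction, since each molecule carries one label.
4. Excise and sequence every longer region, amplifying independently of acceptor sequence so that side products remain detectable. This step matters most.
5. Among all reads per region, find the fraction starting with a properly primed, complete donor copy (c) and the fraction where such a copy continues into acceptor (a).
6. Record 100 × Σ(I × a) / [U + Σ(I × c)], which credits only acceptor switches.

This weighting is unvalidated, so check that the inferred donor-derived signal roughly matches the no-acceptor lane. Until sequencing is done, enter the longer-product fraction as an upper bound.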